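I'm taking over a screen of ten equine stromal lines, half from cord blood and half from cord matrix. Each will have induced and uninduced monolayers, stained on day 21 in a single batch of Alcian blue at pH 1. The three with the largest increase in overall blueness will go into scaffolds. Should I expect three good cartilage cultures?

Staining variation between runs isn't a concern with only one batch. But overall colour doesn't distinguish its sources, and any source missing from the control gets booked as product. I remember that dye-labelled preparations of virus-like particles can be bright mainly because stray vesicles took the label.

My stray dye carriers would be the cells. Their staining can arrive with induction and so survive the subtraction. Some of my three could be duds.

Equally blue lines can differ enormously in 3D, with the poor ones holding their stain inside the cells. I'll therefore sort coded fields by stain location first, using phase contrast for outlines and leaving dense clumps unresolved unless matrix shows at their edges. Only a reproducible gain in extracellular blue over controls will earn a scaffold, however dark the cells are.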